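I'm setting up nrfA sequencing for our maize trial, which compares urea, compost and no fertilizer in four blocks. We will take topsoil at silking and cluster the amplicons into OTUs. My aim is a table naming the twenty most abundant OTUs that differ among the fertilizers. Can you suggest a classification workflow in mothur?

Start with a clade-labeled database, because FunGene's plain lineages are likely to leave many of your twenty at "Bacteria". Collect nrfA references with established clades, add soil clones within those clades, and pad missing ranks. Prefix every rank with the gene sequence's clade, as in `CladeX_Bacteria;CladeX_Phylum;` onward. Run classify.seqs with the Wang method; 50% bootstrap support is a workable cutoff. Far fewer OTUs stay unclassified this way, though we can't yet credit the labels over the closer references. Tabulate clade and deepest supported taxon, giving only the clade for clone-only matches.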